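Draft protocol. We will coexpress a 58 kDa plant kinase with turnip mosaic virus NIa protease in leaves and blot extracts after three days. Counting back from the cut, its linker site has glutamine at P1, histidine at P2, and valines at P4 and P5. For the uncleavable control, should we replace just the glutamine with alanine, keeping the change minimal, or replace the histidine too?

Comments. The first option trusts one small change to give a true zero. Disabled parts often keep some function, which a sensitive readout exposes. In neural tracing, a receptor meant to be off outside chosen cells apparently leaks enough to admit tracer into bystanders, which are then miscounted as connected neurons.

Here, fragments in the control lane could persuade you that you had picked the wrong site. The particular risk comes from this protease's liking for valine at P4 and a small residue just after the cut, at P1′. With valine also at P5, the single mutant can remain cleavable, probably because that valine and the new alanine frame a cut one residue upstream. Take the second option, but verify it, since the evidence comes from one protein.

1. Write out the mutant from P8 to P3′ and slide the cut one or two residues each way.
2. Flag any register with valine at P4 and alanine, serine, glycine or threonine at P1′.
3. Change both P2 and P1 to alanine, and rescan.
4. Tag both ends, and test wild type and both mutants against active and inactive protease, requiring an absence of fragments.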